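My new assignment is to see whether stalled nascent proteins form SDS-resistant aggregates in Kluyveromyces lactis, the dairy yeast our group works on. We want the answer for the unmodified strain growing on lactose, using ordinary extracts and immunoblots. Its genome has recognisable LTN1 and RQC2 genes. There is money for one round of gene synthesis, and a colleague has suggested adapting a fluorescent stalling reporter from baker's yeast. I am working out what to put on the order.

The customary choice would be lysine-free GFP with a rare arginine stretch, but a negative blot would tell me almost nothing. Even in baker's yeast, that protein accumulates poorly and gains CAT tails without showing aggregates in plain extracts. I could mistake a weak reporter for a species difference.

What I need most is a protein that survives losing its lysines. I will order HA-tagged Protein A ZZ, with lysines recoded as host-preferred arginine codons and none left in the joins, running without a stop into a hammerhead ribozyme and in-frame GFP. I also want the lysine-containing equivalent, plus both with stops before the ribozyme.

Those stop controls get tested first and should be about equally abundant. Then I will spin lysates at around 1,000 g for five minutes, boil them in SDS and transfer stack and resolving gel together. Only the very slow smear counts as aggregate, and an RQC2 knockout should remove it along with the tails.

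I have just qualitative support from another species, so I will keep carrier and ribozyme paired and run baker's yeast alongside.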